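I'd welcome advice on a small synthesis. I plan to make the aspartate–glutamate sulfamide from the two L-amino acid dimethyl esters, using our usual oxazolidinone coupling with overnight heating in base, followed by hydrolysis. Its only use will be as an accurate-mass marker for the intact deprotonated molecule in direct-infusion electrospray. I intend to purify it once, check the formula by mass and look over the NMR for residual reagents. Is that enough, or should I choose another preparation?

Go ahead with your usual preparation and the checks you describe.

The oxazolidinone route can give this sulfamide as a mixture of diastereomers. That matters when someone needs a defined stereoisomer, for example to interpret a binding constant or assign a chromatographic peak. They should check extra NMR signals against an epimer reference and, if enantiopure esters still give a mixture, try the sulfamoyl chloride route.

You need only the mass of the intact ion, with no separation ahead of the spectrometer. Every stereoisomer has the same formula and exact mass, so any mixture will put the marker in the same place. That holds whether inversion arises in the starting esters, during heating or at hydrolysis.

Couple, hydrolyse and purify as planned. Remove salts and residual amine, which can interfere with electrospray, and check for incompletely hydrolysed esters, which do have different masses. Confirm the expected ion and isotope pattern, with no interfering ion nearby. Then label the vial as a mass marker with stereochemistry undetermined, and put it to use.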